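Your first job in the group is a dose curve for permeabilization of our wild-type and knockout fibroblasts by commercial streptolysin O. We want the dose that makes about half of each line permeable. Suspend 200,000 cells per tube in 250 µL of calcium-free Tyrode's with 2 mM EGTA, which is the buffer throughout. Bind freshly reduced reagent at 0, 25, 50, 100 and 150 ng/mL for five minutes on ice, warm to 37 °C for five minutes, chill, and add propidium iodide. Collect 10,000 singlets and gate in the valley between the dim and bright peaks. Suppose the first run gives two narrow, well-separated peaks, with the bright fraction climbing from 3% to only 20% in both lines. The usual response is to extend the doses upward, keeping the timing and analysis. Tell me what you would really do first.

Before adding toxin, we should ask whether 20% could be an undercount. Propidium iodide reliably marks permanently damaged membranes, but fibroblasts can repair streptolysin pores, and we add the dye after the warm step. In ordinary medium, cells could open and reseal unseen. That rapid repair depends on calcium entry, however, and we have EGTA and no added calcium throughout, so resealing is an unlikely explanation.

Could the gate be missing weakly permeabilized cells? We would worry about that with a smear or a shoulder, but two narrow, well-separated peaks are just what a valley gate needs. Could the most damaged cells be disintegrating? Collecting a fixed 10,000 singlets would conceal that, although nothing here suggests it after so brief an exposure. It becomes more of a risk at higher doses. Meanwhile, the 3% baseline suggests that the cells tolerate the buffer and handling.

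Then we come to the dose itself. A range in ng/mL only transfers between preparations of similar specific activity, used at similar cell densities, and commercial streptolysin varies considerably. Ours is freshly reduced, which deals with reversible oxidation, but 150 ng/mL may still supply too little active toxin per cell. A longer incubation might add some signal, yet our timing already gives a clean, dose-dependent response. The agreement between the lines is no warning either, since they need not differ in susceptibility.

I'm fairly confident that we are simply at the foot of the curve, so we should extend the doses upward with the same timing and analysis. We'll run 0, 150, 300, 600, 1,200 and 2,400 ng/mL from the same lot, noting cell recovery per volume in case the top doses destroy cells, and then fill in around 50% for each line.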